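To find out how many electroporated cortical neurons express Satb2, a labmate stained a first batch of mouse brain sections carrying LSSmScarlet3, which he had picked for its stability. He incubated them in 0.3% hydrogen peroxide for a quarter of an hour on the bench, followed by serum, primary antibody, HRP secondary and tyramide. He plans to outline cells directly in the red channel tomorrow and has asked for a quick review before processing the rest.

Remove the peroxide incubation before any more sections go through. Although 0.3% is the low end of the usual range, a quarter of an hour in it can leave LSSmScarlet3 entirely dark. Resistance to acid or denaturants does not imply resistance to peroxide.

Stain the remaining tissue for Satb2 using a far-red fluorescent secondary, which requires no peroxidase block, and compare one field before and after to verify that weakly labelled neurons persist. Exclude the first batch from native fluorescence counts, because any cells still visible will tend to be the highest expressers.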